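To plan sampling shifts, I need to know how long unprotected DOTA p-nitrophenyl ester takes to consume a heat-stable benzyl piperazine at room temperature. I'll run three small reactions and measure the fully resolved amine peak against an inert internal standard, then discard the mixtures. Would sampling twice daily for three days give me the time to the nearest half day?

**Best answer:** Injection variability would be the usual objection, but your internal standard corrects for it.

Following only a reactant can mislead when its loss is taken to mean collectable product. Here, for unknown reasons, some conjugate can carry one to three extra p-nitrophenyl groups. Anyone isolating it should convert those adducts into product with 3 hours at 70 °C before HPLC.

That loss requires a yield to be at stake, however, and you only want a consumption time. The adducts may well form, but each has used one amine, exactly as the plain conjugate has. Keep your schedule, which should bracket the expected 48 hours or so, and read the time from the unheated samples.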